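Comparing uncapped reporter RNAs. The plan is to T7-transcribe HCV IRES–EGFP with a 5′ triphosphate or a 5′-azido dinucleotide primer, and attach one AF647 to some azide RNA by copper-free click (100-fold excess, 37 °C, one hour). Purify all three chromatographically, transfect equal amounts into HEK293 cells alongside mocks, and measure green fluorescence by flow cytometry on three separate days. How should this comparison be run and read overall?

The azide and dye are foreign to the cell, which raises the question of whether they could lower fluorescence by harming it. The azide, however, is covalently attached to the RNA and does not behave like the free azide ion that inhibits respiration. The dose is also tiny. With one modification per transcript, a few hundred nanograms of RNA in half a millilitre supplies roughly 1 to 2 nM, far below the micromolar levels at which organic azides are routinely used on living cells. AF647 is similarly well tolerated, the reaction contains no copper, and chromatography removes the excess dye. Toxicity from these groups is not a credible reason for a difference in expression.

Run the comparison as planned, with equal amounts of intact RNA and the same transfection reagent dose, cell density and harvest time. Gate on live single cells, set the green threshold with the mocks, and record both the percentage positive and the background-subtracted intensity. AF647 is spectrally well separated from EGFP. Calculate ratios within each day and treat the three days as the replicates.

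Azide versus triphosphate RNA measures the overall effect of changing the 5′ end, including any change in stability or innate sensing. Dye-labelled versus azide RNA measures the effect of attaching AF647. Because the IRES recruits ribosomes internally, all three should express. Similar signals well above mock would mean the modifications are tolerated, while a reproducible difference would mean that the modification changes protein output per amount of RNA transfected.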